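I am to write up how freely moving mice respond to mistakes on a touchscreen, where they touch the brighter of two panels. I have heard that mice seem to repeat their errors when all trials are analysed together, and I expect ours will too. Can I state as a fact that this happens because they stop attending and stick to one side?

Most people would regress choice on past wins and errors across all trials, then blame any repetition on disengagement. That cause is only likely, and the pattern is known from head-fixed mice turning wheels, so our touchscreen needs checking. If error weights stay positive and flat across lags, I will classify trials with a hidden Markov choice model (GLM-HMM), call the steep psychometric state engaged, and report each state's weights beside the pooled ones. Engaged switching must exceed that in identically analysed simulations without history effects. My wording will be "probably reflects disengagement".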